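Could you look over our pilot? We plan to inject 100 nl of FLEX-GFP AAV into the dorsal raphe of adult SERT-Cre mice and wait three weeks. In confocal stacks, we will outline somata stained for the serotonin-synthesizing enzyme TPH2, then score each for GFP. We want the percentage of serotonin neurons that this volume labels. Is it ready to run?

Your reporter is blocked in other cells but still present, and blocked genes often yield some product. A splice-site mutant, for instance, can show the very protein that it supposedly lacks. FLEX vectors do label some non-serotonergic neurons, and in projection maps their axons get credited to the serotonin system.

For that to mislead you, though, green must be your evidence of identity. You select cells by TPH2 first. A stray green neuron without TPH2 enters neither your numerator nor your denominator, so leak may well occur without moving your percentage. Run the pilot as written, dividing double-positive somata by all TPH2-positive somata.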